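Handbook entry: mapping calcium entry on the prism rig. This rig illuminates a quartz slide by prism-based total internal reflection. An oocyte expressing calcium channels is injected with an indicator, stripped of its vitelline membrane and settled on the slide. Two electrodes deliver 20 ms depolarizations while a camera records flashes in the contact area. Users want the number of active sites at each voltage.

1. Plan to support the cell on a water-swollen polymer. Bare membrane seals to clean quartz and charges so slowly that short pulses miss their target voltage, whatever the electrodes report. Albumin reduces sticking but adds only nanometres of clearance.
2. Start with a thoroughly cleaned, rinsed and nitrogen-dried slide, so that the polymer adsorbs evenly.
3. Cover it for 30 minutes with polyethylenimine (molecular weight about 750,000) at 8.6 mg/mL in saline, pH 7.4. This step matters most. Although positively charged, the polymer keeps a conducting saline layer under the membrane, within the roughly 100 nm illuminated depth.
4. Rinse extensively with saline to remove free polymer, and keep the surface submerged so that it stays hydrated.
5. Record di-8-ANEPPS step responses on coated and bare slides, because this dye reports local voltage. Charging should be several times faster than channel opening. Otherwise, adjust the coating or reduce the contact area.
6. Confirm that flashes remain visible, since the layer's thickness is unknown. Submillisecond clamping is also unproven, so verify fast kinetics with a cut-open clamp.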